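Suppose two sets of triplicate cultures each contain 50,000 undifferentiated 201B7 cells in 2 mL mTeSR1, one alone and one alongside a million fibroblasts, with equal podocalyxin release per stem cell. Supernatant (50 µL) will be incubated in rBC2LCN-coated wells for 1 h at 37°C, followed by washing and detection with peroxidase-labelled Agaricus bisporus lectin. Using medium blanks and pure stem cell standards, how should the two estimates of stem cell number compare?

Let's start with what this sandwich relies on. It is built around pluripotent cells shedding podocalyxin with many O-glycans, including the fucosylated H type 3 structure that rBC2LCN captures and others that the Agaricus lectin detects. Undifferentiated 201B7 cells supply just that material, and both cultures have the same release per cell, medium and volume.

Now we add a twentyfold excess of fibroblasts. Could their glycoproteins add signal? The Agaricus lectin would recognise some, but they must first survive capture and washing, and fibroblasts essentially lack the rBC2LCN ligand. Each would need to produce about 1% of a stem cell's signal to inflate our estimate by 20%, which is unlikely with that selectivity.

Could they mask the signal instead? Without the capture glycan they compete poorly for the coated well, and they are washed away before the detection lectin arrives. Their secretions, roughly tens of micrograms per mL, are also small beside the milligrams per mL of protein already in mTeSR1, so our blanks and standards remain a reasonable match.

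We should therefore get about the same estimate from both sets, roughly 50,000 stem cells per culture, or 25,000 per mL, with the fibroblasts contributing little.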